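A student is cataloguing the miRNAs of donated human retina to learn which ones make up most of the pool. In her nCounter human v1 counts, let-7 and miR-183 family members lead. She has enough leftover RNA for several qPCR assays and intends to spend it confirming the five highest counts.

**What could her choice overlook?**

It cannot reveal false negatives. Retinal neurons express abundant miR-124, which v1 can miss. Evidence for that gap is limited, so she should check by qPCR.

**If miR-124 proves abundant but uncounted, how can she include it?**

She should assay at least two anchors, miRNAs measured well on both platforms. For each sample, she calculates anchor counts × 2^(anchor Cq − miR-124 Cq), averages across anchors and enters the result as an approximate, qPCR-derived count.

**What else changes?**

She must recompute every share and rank, because the original total was too small.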